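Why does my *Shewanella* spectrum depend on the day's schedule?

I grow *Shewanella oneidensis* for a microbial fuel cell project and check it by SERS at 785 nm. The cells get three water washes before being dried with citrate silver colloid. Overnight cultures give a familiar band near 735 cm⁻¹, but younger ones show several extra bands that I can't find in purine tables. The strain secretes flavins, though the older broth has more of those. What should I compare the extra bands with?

Best answer: Keep flavins on your list. Washing removes what is outside the cells, but drying with silver apparently lets out what is inside. A secreted compound can then dominate on a schedule quite different from its build-up in broth, so neither the washes nor the broth levels exclude it. The evidence is limited and concerns pyocyanin in *Pseudomonas*, so for your organism this is only a hypothesis.

To test it, start cultures at a fixed density and collect early exponential, late exponential and stationary cells. Bring all of them to OD 0.3 and check by plating, since loading alone can change the pattern. Dry them for the same time and average many positions around the ring.

Compare entire spectra with riboflavin, flavin mononucleotide and nucleobases dried with your colloid. Run blank colloid, medium and filtered last wash, plus supernatant from cells that met the colloid without drying. If the extra bands need dried cells, release is the likely explanation.

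Repeat in triplicate on three days, then settle on a harvest time that behaves reproducibly.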